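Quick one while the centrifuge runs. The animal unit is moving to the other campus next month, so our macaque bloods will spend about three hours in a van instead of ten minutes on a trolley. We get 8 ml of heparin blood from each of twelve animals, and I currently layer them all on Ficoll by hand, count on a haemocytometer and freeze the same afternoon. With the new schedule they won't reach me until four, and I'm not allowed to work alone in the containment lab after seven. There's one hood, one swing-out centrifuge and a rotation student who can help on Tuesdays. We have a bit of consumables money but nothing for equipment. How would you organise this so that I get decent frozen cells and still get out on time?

I'd buy SepMate-50 tubes and prefill them with Ficoll before four. Three hours in transit is fine in an insulated box at room temperature.

Dilute the blood 1:1, spin at 1,200 g for ten minutes with the brake on, pour off and wash twice. Check that your buckets hold all twelve, and rehearse with delayed blood, since macaque red cells can carry over.

Counting is the next bottleneck, so freeze two vials per animal in FBS with 10% DMSO and count at thaw. With vials prelabelled, you should have freezing containers at minus 80°C by 6:15. Transfer to liquid nitrogen next day.

Ask for Tuesday bleeds so the student can count while you use the hood. If the rehearsal overruns, bleed six animals on each of two days, balancing groups.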